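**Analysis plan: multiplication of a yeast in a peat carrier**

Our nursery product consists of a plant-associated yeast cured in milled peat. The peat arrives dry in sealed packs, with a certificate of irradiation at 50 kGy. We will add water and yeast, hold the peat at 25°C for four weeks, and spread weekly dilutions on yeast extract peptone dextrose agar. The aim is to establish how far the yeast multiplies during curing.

The certificate records a dose and cannot guarantee that the peat is sterile. Drying generally makes microbes more tolerant of radiation, and a handful of survivors could reach millions per gram during a moist cure. Our agar grows bacteria as well as yeasts, so colonies will be credited to the product only after the following checks.

1. We will qualify every lot by wetting samples, incubating them and plating periodically. Plates will be kept for at least seven days. Evidence on failures at such doses is sparse and may not carry over from soil to peat, which makes a direct test necessary.
2. A lot that shows growth will be autoclaved in its final containers within a few days of use and retested. We will start from a soil recipe of 123°C for 20 minutes, with about 50 g of moist, irradiated material per 500 mL bottle. Every container will receive the same treatment because autoclaving alters the carrier.
3. Three containers per lot will receive sterile water without yeast and be cured and handled alongside the product at equal moisture. They will be plated at every sampling, with the detection limit stated. The final sampling is essential, since survivors may take weeks to become detectable.
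4. The other containers will receive washed yeast. We will measure recovery immediately and continue sampling until numbers stop rising.
5. Colonies will be tallied by type, and several of each type will be identified by strain-specific PCR.
6. Net doublings will be reported as log2(fN/N0), with N the total count, f the confirmed yeast fraction and N0 the day-zero yeast count. Both counts will be per gram of dry peat.

Blank controls and confirmed colonies will justify using the ordinary counts without more sterilization. If controls grow, we will report only confirmed yeast and note that competition may have limited it.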